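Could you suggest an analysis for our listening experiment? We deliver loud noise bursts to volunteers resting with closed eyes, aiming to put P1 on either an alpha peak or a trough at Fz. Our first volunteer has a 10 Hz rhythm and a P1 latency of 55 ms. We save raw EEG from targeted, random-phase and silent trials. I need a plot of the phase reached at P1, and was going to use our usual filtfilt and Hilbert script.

Use a causal estimate for that plot. Your script draws on roughly 200 ms of surrounding signal, including the future. Conditions that are correctly opposed at onset can look almost aligned by P1, probably because later evoked activity spreads backward. That appearance would not mean you missed.

1. Check your targets. Alpha advances 360° × 10 × 0.055 = 198°, so with peaks at 0°, trigger at 162° for a peak and 342° for a trough.
2. Cut raw windows ending at onset and at 55 ms.
3. Apply the endpoint-corrected Hilbert transform to each. Take the FFT, zero negative frequencies, double positive ones, multiply by a causal 7.5 to 12.5 Hz filter's complex response, invert, and read the final angle.
4. Score targeting at onset by averaging exp(i × (measured − target)), in radians. A bias near 10° and a length near 0.9 are achievable, though reusing the trigger's algorithm flatters both.
5. Plot the causal P1 phases, expecting roughly opposite means.

Mention in the caption that causal filters lag, so preserved separation cannot prove that alpha continued undisturbed.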